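In *Dictyostelium discoideum* DH1-10 amoebae grown in HL5 medium to 2–5 × 10⁶ cells/mL, ingested GFP-labeled *Klebsiella pneumoniae* KpGe lose fluorescence with a half-life of roughly a quarter of an hour. That is slow enough to reveal a cell line that destroys bacteria faster. Assuming the few minutes expected of sparse cultures would therefore underestimate this baseline.

Dense growth is the likely explanation, although differences in cell stocks or assay conditions could also contribute. A baseline of a few minutes could hide an acceleration, so check yours first.

Image control cells grown to about 7 × 10⁵ and 3 × 10⁶/mL on the same day, loading equal numbers of amoebae and the same bacterial suspension. Time about 30 bacteria per culture from engulfment to fluorescence loss, count uptake per amoeba, and repeat once.

If sparse cells are already slow, keep them. If only dense cells are slow and uptake holds, use that density. If both are fast, or dense cells feed poorly, try sparse cells with shorter frame intervals and more events.

The following dense-culture recipe works, though it isn't established to be better than imaging sparse cells more frequently.

1. Grow control and test lines to the same density within 2–5 × 10⁶/mL, counting them at harvest.

2. Wash amoebae and bacteria in pH 6 phosphate buffer with 100 mM sorbitol. Let the bacteria settle in a glass-bottom well for 5 minutes, then add one amoeba per three bacteria.

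3. Image five planes 3 µm apart every 30 seconds for two hours. Follow about 30 bacteria per line in each of eight independent experiments, always including the control. Confirm that the lines have similar uptake.

4. Build Kaplan–Meier curves of fluorescence survival from engulfment, censoring bacteria still fluorescent when tracking ends. For each experiment, calculate the area under each curve (AUC) over 0–75 minutes. Relative destruction capacity is 100 × control AUC / test AUC, and values above 100 mean faster destruction. Treat experiments as the replicates, and limit your conclusion to the density tested.

Whether dense cultures are slow with other amoeba strains, bacteria or media isn't established, so run the check before relying on them. Record and match harvest densities in any killing comparison, especially when a mutation or drug alters growth.

If you expect a large killing defect, use matched sparse cultures, because a fast control cannot hide a long delay. If you expect faster killing, time your control first, and switch to dense cultures only if you need a slower baseline and they provide one.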